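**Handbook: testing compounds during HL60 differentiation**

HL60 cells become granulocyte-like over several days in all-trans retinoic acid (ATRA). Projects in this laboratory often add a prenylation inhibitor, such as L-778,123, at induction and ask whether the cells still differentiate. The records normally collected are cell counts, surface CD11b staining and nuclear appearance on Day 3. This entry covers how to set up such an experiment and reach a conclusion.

The inhibitor is present while the cells are trying to deliver markers to their surface and reshape their nuclei. Continuous L-778,123 suppresses both outcomes, along with respiratory burst, even as differentiation proceeds. Let granulocytic mRNAs decide the question.

1. **Prepare four conditions.** Use untreated cells, inhibitor alone, ATRA with vehicle and ATRA with inhibitor. The inhibitor alone stops proliferation, so growth arrest is no evidence of differentiation.

2. **Duplicate both ATRA conditions for washout.** Remove both agents at 24 hours and continue in fresh medium. This pulse is sufficient at 5 µM ATRA. At lower doses, check that the washed vehicle culture differentiates, and otherwise return ATRA to both.

3. **Run RT-qPCR on Day 3.** Measure ITGAM, ITGB2 and JAML, whose transcripts can be detected whether or not the proteins reach the membrane. Ideally, include genes that ATRA represses or leaves unchanged to check the wider pattern.

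4. **Verify the reference and calculate induction.** Ribosomal gene expression and RNA per cell fall during differentiation, so stability cannot be assumed. Take ΔCt = Ct(target) − Ct(reference), subtract the untreated ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).

5. **Assay surface markers and burst in continuous and washed cultures.** Expect them to develop after washout. This matters because RNA cannot establish functional maturity, while washout alone cannot exclude a reversible block.

6. **Record nuclear shape separately.** Nuclei can remain unlobulated in washed cells that have gained function.

7. **Make the call.** The program proceeds if the panel follows the ATRA control and clearly exceeds untreated and inhibitor-only levels. A block requires failed transcript induction in viable cells. No cutoff is validated, so weigh partial effects against variation between independent experiments.

This guidance rests on one inhibitor in one line, and impaired trafficking is an inferred explanation. Surface CD11b remains a reasonable screen for other compounds, but check negatives by mRNA whenever trafficking could be affected.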